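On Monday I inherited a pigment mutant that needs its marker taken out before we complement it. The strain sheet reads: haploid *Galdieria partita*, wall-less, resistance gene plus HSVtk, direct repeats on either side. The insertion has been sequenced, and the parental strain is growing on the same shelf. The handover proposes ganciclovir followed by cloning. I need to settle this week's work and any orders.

I will put the mutant into ganciclovir under our usual conditions, leaving out the antibiotic that maintains the cassette. Cells that have looped out HSVtk through the repeats should then have the advantage.

Before committing, I asked myself whether the drug suits the host, because HSVtk substrates do not carry over reliably among these red algae. The troublesome case is *Cyanidiococcus* expressing CAT–HSVtk. Ganciclovir hardly restrains it, so carriers crowd out recombinants, and I would use 10 µg/mL 5-fluoro-2′-deoxyuridine there. But my sheet says *Galdieria partita*, where ganciclovir is effective. I have no reason to order a substitute.

The rest is routine. I will grow parent and mutant with and without drug, then isolate clones from the treated mutant culture. For each, I want the shortened PCR product across the locus, no product from inside the cassette, and renewed antibiotic sensitivity. Those checks matter because a broken kinase also lets a cell survive. A clone that passes can go forward for complementation.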